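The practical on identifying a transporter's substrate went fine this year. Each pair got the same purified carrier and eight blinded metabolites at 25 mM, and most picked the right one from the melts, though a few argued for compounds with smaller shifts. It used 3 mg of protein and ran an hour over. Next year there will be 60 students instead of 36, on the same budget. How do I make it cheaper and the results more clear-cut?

I would drop the metabolites to about 5 mM and hand out small, ready-diluted protein aliquots. At 25 mM, weak binding, nonspecific stabilisation and salt or pH effects produce the minor shifts that students argue over, while the true substrate should survive dilution. Pilot 1, 2.5, 5 and 10 mM, and pick the lowest that gives a clear shift.

- Cut the protein. You used about 170 µg per pair, whereas twelve 15 µl samples at 0.2 mg/ml need 36 µg. Thirty pairs would then use about 1.5 mg including spare, provided the pilot curves are clean.
- Reduce the panel to six compounds, dropping the most ambiguous decoys. Check glycine and alanine if you use them, as even 10 mM can slightly stabilise mitochondrial carriers that do not transport them. Adjust all stocks to the assay pH, and dispense them beforehand as 2× strips.
- Give each pair duplicate buffer controls, and set the rule in advance: a hit must exceed both 2°C and three standard deviations of the class's buffer values, adjusted to suit your pilot.
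- Save time by ramping at 2 to 3°C per minute over a narrower range, using the same settings as in the pilot.

If instrument capacity caused the overrun, use groups of three or four with staggered starts, since 30 pairs would lengthen the queue. Pool the results in one live class plot so the winner is obvious, and keep this year's curves as a backup for failed runs.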